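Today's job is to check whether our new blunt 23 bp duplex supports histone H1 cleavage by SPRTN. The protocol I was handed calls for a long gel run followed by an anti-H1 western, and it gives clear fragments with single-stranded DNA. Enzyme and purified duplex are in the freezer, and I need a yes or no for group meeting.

That western could give me a false no. Duplexes like this mainly prompt a C-terminal clip of roughly 2 kDa, leaving H1 looking whole to an antibody. I need to see the piece that comes off.

I will attach Cy5 to a cysteine at H1's very C-terminus, remove the excess dye, and run my time course on Tris-Tricine without losing the front. Then I will scan the full lanes before staining. If even a tiny peptide accumulates above my no-DNA and no-enzyme controls, the answer is yes.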